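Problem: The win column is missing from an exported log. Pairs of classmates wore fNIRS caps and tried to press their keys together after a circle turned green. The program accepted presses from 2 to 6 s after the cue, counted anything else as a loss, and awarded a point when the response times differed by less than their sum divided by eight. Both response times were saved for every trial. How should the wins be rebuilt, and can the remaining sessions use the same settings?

Rebuild the wins with the ordinary rule and keep the settings. Mark trials with a missing or out-of-window press as losses. For the rest, record a win when |RT1 − RT2| < (RT1 + RT2)/8. Presses at 2.4 and 2.8 s, for example, win because their 0.4 s gap is inside the 0.65 s margin.

This rule misleads when players can score by reacting immediately. Speeded reactions are so alike that they often match without any coordination. The remedy in that case is to narrow the margin smoothly for responses under 1.6 s and warn players that speed makes the task harder.

Here, however, nothing earlier than 2 s was accepted, so racing to the cue could never earn a point. The adjustment would leave every score unchanged, and there is no reason to add it.

Report response times and raw gaps beside the wins as usual, since slow presses earn wide margins. Findings with these games vary among labs, so also make the routine check that real partners outscore pairings of people who never played together.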